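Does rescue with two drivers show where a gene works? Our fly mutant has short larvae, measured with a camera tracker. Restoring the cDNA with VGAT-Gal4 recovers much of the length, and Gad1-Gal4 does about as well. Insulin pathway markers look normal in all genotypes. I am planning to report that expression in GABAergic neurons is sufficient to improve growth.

Try rescuing with Ilp2-Gal4, and repeat the VGAT-Gal4 rescue with Ilp2-LexA and LexAop-Gal80 added to keep the cDNA off in insulin-producing cells (IPCs). Common VGAT-Gal4 lines express in these growth-regulating neurons, while Gad1-Gal4 does not. The two larval patterns are distinct and only partly GABAergic, so equal rescue can come from different cells, whatever your insulin markers show.

This combination needs validating, so stain to confirm that IPCs lack the protein. If rescue weakens against same-sex matched controls, IPCs contribute. If it survives, other GABA-negative neurons still remain candidates.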